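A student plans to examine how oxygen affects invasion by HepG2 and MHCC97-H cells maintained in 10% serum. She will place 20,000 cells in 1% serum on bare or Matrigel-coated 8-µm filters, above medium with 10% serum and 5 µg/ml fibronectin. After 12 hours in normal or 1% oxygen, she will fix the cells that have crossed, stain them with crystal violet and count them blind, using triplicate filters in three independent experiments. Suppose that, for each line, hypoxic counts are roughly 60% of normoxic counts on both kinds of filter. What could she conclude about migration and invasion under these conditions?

A count beneath a filter reflects both how many cells were available and how readily they crossed. Low serum combined with hypoxia could reduce the first by killing cells, but explaining this result would require roughly 40% extra loss within 12 hours. Both oxygen groups receive the same medium, serum diffuses up from the lower chamber, and hepatoma lines generally tolerate 1% oxygen for this long in ordinary glucose-containing medium. Death on that scale is unlikely, as a parallel viable count could confirm.

Slower proliferation is another possible contributor. With doubling times of roughly 30 to 48 hours, even immediate, complete arrest under hypoxia would leave counts at about 75 to 85% of normoxic values. The real effect should be much smaller, since arrest is unlikely to be complete and freshly plated cells in low serum grow slowly in either group.

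The two filters then need to be read together. Crossing a bare filter requires attachment and movement, while crossing a coated one also requires passage through Matrigel. Because both counts fall by the same factor, the ratio of coated to bare counts is unchanged: its value under hypoxia relative to normoxia is 0.6 divided by 0.6, or about 1.

She could conclude that 12 hours at 1% oxygen reduces migration towards serum and fibronectin by about 40% in both lines, with a matching fall in the number of cells invading through Matrigel. The reduced migration is sufficient to explain the reduced invasion, so there is no evidence of an additional effect on matrix penetration itself. This conclusion applies to the serum conditions and exposure time tested.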